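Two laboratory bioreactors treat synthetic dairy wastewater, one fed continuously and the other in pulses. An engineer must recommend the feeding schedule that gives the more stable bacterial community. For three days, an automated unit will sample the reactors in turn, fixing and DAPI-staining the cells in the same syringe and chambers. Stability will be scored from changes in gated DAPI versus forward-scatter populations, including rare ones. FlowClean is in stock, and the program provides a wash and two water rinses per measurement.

**1. How should the unit be washed so that the scores describe the reactors?**

The key choice is to use FlowClean at 1%. Combine 10 mL with 990 mL ultrapure water. After every measurement, send it through all ports, chambers and tubing that touch sample, including the syringe and cytometer connection. Flush that route twice with ultrapure water.

Using the product straight from the bottle seems more thorough, but it removes little more than water does. Both that strength and 10% can deform fingerprints, which would be scored as community change. The likely cause is leftover protease and detergent attacking the following sample.

**2. What should be verified before the three days begin?**

Support for 1% is narrow, and sticky reactor cells may behave differently. Whether weaker solutions or extra rinses work better is unknown. The engineer should take these steps:

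- Run about ten pairs of working-density sample and ultrapure water through the complete staining process. Check available member species separately, since some wash out less readily.
- Compute carryover (%) = 100 × cell concentration in the blank / cell concentration in the sample before it.
- Compare fingerprints with those from water-only washing and manual preparation, because clean blanks cannot show that cells are unharmed.
- Adopt the weakest wash that gives near-minimum carryover and patterns within replicate variation.
- Track instrument stability with a pre-fixed reference, since live cells drift in buffer. Prolonged stirring can still split fixed aggregates, raising counts and lowering forward scatter.
- Start the system three to four hours early so that counts can settle.

Routine cytometer maintenance continues as usual.

**3. Which populations can support the recommendation?**

Those well above the measured carryover can. Expect roughly 1–4% to persist, far more than 0.1%. A population at one million cells per mL in one reactor could therefore appear at 10,000–40,000 per mL in the other's next reading. Confirm such populations in manually prepared samples before letting them decide the feeding schedule.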